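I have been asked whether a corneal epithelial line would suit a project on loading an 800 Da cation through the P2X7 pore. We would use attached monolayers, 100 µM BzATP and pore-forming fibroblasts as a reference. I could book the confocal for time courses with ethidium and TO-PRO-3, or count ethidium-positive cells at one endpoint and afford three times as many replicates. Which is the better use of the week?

The second option lets a small passenger stand for a large one. Whenever a test stops short of the real requirement, partial function gets scored as complete, and replication only makes the overestimate more precise.

Fly larvae short of moulting hormone come to mind. Extra cholesterol can carry them through one moult, probably on residual enzyme activity, and they look rescued until someone asks them to develop further.

Ethidium entry would be my single moult, and admitting bulky cargo would be the rest of development. I could approve the line and commit the project to cells that won't load. At least one corneal line equals fibroblasts in its ethidium-positive fraction while excluding TO-PRO-3, so that count cannot establish the large pore.

I'll book the confocal. Each dye gets vehicle, BzATP, and BzATP plus selective antagonist, in both cell types. I'll take frames every few seconds for 20 minutes or more at 37°C, omit shedding cells, and record time to first uptake, since an endpoint hides a late start. I'll recommend moving on to the actual cargo only if the monolayers show antagonist-sensitive uptake of both dyes.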